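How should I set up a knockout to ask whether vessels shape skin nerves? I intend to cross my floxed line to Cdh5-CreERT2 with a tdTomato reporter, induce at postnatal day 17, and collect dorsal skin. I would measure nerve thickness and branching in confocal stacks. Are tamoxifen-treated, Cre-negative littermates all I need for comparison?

Most people would compare those littermates, confirm deletion in reporter-sorted cells, and call any difference endothelial. However, in dorsal skin this driver also recombines in the perineurium, the nerve bundle's own sheath, so that comparison supports only a claim about "Cdh5-expressing cells". The sort is mixed as well, averaging about one perineurial cell in seven. Tubular shape and VE-cadherin staining won't help, because sheaths and vessels share both.

Expect sheath recombination with your schedule, at telogen or anagen, and work through these steps.

1. Sort tdTomato-positive cells from mutants and from Cre-positive controls with an intact gene. Identify perineurial cells as Pecam1-negative cells expressing Krt19, Slc2a1, Itgb4 and Perp.

2. Determine whether they express your gene in controls and lose it in mutants. Do the same for any labeled Schwann and mural cells, which express Cdh5 weakly. This step matters most, because it decides whether you need more crosses.

3. If each of these populations either doesn't express the gene or demonstrably retains it, accept the endothelial interpretation and stop here. Otherwise, you need a second driver.

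4. One option for testing the sheath is Krt19-CreERT, which targets perineurium and spares skin vessels. Give 200 µg/g tamoxifen at day 17, then compare branches per labeled nerve with hair-cycle-matched controls at days 32 and 49. Inspect follicle shape and cycling too, since this line also targets hair follicles.

5. Take altered branching with normal follicles as support for a perineurial role. Unchanged branching doesn't exclude one, because labeling is sparse, so you can't credit vessels by elimination.

6. Test the vessels directly with an endothelial driver verified to spare the populations that lost the gene in step 2. If the nerve phenotype appears again, credit endothelium. If it doesn't, keep "Cdh5-expressing cells" in your conclusion.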